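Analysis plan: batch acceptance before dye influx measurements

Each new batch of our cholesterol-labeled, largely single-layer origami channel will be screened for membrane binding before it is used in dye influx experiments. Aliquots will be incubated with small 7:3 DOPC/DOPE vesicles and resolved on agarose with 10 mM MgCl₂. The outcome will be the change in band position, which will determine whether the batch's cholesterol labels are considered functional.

A shift alone will not qualify a batch, because Mg²⁺ can make unlabeled origami adsorb to these vesicles. Given that laboratories differ on this and the evidence is purely qualitative, we will first run unlabeled channels with and without the highest vesicle dose in our routine buffer. If they shift, screening will move to wholly Mg²⁺-free conditions with 500 mM NaCl in the samples, where we will reconfirm folding and repeat the control. Otherwise, the routine buffer stays. We will accept a batch only if it is intact and shifts while the unlabeled control does not.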